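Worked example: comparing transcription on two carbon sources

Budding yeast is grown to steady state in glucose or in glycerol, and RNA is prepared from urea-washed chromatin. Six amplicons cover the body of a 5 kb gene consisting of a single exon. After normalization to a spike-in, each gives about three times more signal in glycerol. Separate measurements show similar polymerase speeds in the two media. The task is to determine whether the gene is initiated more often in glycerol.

Nascent RNA signal at any position counts the transcripts that have passed that point and have not yet left the chromatin. It therefore equals the initiation rate multiplied by the time the sequence remains there. More frequent initiation multiplies the signal equally everywhere, whereas delayed release has its greatest proportional effect near the 3' end.

Within an intron, this reasoning can fail if excised lariats remain on chromatin and decay slowly, because their signal can cancel the nascent gradient. This gene has a single exon and produces no lariat. The ordinary interpretation applies, and neither a parallel total RNA series nor a retention term is required.

Divide the normalized glycerol value by the glucose value at each amplicon, and use biological replicates to check for a trend with position. If there is none, take the geometric mean across amplicons for each replicate and report the overall mean with its uncertainty. Because polymerase speed is similar in both media, the uniform increase indicates roughly threefold more productive initiation in glycerol.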